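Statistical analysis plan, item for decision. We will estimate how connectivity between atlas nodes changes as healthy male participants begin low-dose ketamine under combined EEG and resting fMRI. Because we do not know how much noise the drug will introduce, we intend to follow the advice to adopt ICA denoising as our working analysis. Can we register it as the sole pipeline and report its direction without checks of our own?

No. ICA is a starting choice that probably reduces drug artefacts but may also strip out neural signal. Here it yields predominantly decreases, whereas tissue or physiological regression yields predominantly increases.

We will therefore register three models with identical motion terms and filtering: conventional regression, conventional plus ICA noise regressors, and conventional plus the same number of phase-randomised surrogates, each correlated below 0.1 with its source. We will claim one direction if their balances of significant changes agree. Otherwise, we will report all three and state that the direction depends on denoising.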